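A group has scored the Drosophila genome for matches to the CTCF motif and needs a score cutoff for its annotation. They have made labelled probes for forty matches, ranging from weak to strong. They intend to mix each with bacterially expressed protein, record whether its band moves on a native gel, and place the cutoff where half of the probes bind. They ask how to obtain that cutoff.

Let p(s) be the probability that CTCF can bind a site with score s, and d(s) the probability that the assay detects such a site. With clean controls, the expected shifted fraction is

f(s) = p(s) × d(s).

Thus f estimates p only when d is near one. The convenient reagent, the isolated eleven zinc fingers, can miss sites that complete CTCF binds. That lowers d and pushes the cutoff too high. More probes cannot remove this bias, and the evidence is too thin to supply a correction factor.

It follows that d must be raised at the bench. Make full-length GST-CTCF, which is active when produced in E. coli, and confirm that it is intact. Titrate around 0.2 µg per reaction, alongside GST alone, unrelated DNA and a known site. Enter 1 for a specific shift, and 0 only when a titration shifts the known site but never the candidate. Retest any fingers-only negatives.

Then fit logit(f) = a + bs and take s = −a/b. This cutoff predicts binding in vitro, so cellular occupancy needs its own test.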